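Dear colleague,

Multistep regression is supposed to tell neuroscientists how strongly activity passes between neurons. With calcium imaging, however, following fewer cells lowers the answer, so a better-sampled group can seem to have livelier brains. Any score invites this mistake when groups differ in an incidental quantity that contributes to it.

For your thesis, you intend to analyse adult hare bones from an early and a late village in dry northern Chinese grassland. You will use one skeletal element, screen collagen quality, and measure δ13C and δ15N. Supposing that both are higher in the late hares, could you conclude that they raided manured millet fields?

Your equivalent of cell count is the amount of C4 food, which would be greater in the late hares. Should wild C4 weeds carry heavy nitrogen, you would see manured fields where there were only weeds.

Such herbs can exceed coexisting C3 herbs by roughly 1–5‰, averaging about 2.3‰. Support from other labs is mixed, and hares feed selectively, so treat this as a suspicion. Measure their likely food plants within unmanured sites. Then multiply that offset by the rise in C4 fraction estimated from δ13C, and subtract it from the nitrogen rise. Propose manuring only if the remainder clearly exceeds its uncertainty.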